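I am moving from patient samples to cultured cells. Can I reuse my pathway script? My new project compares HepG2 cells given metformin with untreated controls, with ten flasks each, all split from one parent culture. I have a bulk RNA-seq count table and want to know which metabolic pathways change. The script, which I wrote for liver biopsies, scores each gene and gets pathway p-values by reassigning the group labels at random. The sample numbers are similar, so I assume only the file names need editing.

RNA-seq counts vary for two reasons: counting noise contributes a variance of μ, and differences among replicates add αμ². Between patients, the dispersion α is often around 0.2, so the second term dominates for all but weakly expressed genes. Between sister flasks, α can be far smaller, and relative noise keeps falling as counts rise.

That affects GSEA's signal-to-noise ratio, (μ1 − μ2)/(σ1 + σ2). By the formula, a halving from either 100 or 10,000 reads scores about 1 when α is 0.1. When α is 0.001, the two score about 3 and 10. A handful of such high scorers can dominate a pathway, and reassigning labels wipes them out of the reference distribution. You can get significant pathways that hold no more changed genes than chance would put there.

Cell lines differ, so have your script test yours.

1. Pass raw counts through edgeR's calcNormFactors and estimateDisp with your design, and examine the gene-wise dispersions. The danger is greatest at about 0.01 and under, and fades quickly above that.
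2. Calculate signal-to-noise on median-of-ratios normalized data. Draw boxplots for consecutive blocks of 1,000 genes, from lowest mean count to highest. Ignore fanning within the first few tens of reads. Persistent fanning signals bias and should settle ambiguous dispersions.
3. Where it persists, export signed scores for every expressed gene to GSEAPreranked, which permutes gene sets. Set the enrichment statistic to classic so it uses rank alone.
4. Where the boxes stay even and dispersions mainly top 0.1, keep your existing test.
5. See whether a few heavily sequenced leading-edge genes explain any hit. Random sets of matching sizes should yield virtually nothing at FDR below 0.05.

Passing that last control does not rule out inflation from co-expressed genes, which is the weakness of gene-set permutation. Which method is safer overall remains open, so run camera on anything you intend to publish.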